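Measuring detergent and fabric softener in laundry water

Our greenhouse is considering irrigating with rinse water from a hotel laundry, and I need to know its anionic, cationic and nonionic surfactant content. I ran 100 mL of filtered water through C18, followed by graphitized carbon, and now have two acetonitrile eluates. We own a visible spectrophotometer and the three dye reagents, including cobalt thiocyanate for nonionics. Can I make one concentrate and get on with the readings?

**Accepted answer:** Make two concentrates. Your cartridges should have partly sorted the anionic detergent onto C18 and the cationic softener onto carbon. Reunite them and the detergent can conceal the softener from its dye, while the softener adds false nonionic signal.

Evaporate the eluates individually, take each up in a measured volume of water, and test both for all three classes against their own blanks. Then total each class as (C₁V₁ + C₂V₂)/100 mL, using extract concentrations C and volumes V in mL. This approach comes from limited work on salt water, so confirm it by spiking replicates of both extracts with cationic standard.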